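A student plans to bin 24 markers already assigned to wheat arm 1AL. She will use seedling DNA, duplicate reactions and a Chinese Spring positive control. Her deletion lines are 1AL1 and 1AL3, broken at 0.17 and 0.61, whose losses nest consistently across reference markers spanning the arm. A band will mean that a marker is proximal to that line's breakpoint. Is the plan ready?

The plan converts a microscope description of each stock into a claim about its DNA. That fails when a stock holds sequence it is supposed to have lost, since PCR detects it wherever it sits. Line 1AL6 does this: despite a nominal break at 0.56, it keeps some markers from beyond 0.61, making them appear proximal.

Such a line reveals itself by losses that fail to nest. Hers do nest, which is the condition under which ordinary scoring is appropriate. She can run the plan as written, assigning markers present in both lines to centromere–0.17, those in 1AL3 alone to 0.17–0.61, and those in neither to 0.61–1.00.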